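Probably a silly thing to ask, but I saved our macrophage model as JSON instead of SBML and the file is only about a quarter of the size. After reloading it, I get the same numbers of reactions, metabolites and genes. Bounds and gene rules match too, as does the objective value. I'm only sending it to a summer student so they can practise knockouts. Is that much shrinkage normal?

Yes, that's normal. SBML wraps everything in lengthy XML tags, especially annotations and gene rules, while JSON stores the same model much more compactly. With matching counts, bounds, gene rules and objective value, you've checked what matters for knockout practice, so go ahead and send it.

Assuming they're using COBRApy, they can open it with cobra.io.load_json_model. Include your package version, the solver you used and the expected objective value, so they can confirm their setup works. Tell them what the objective represents too, since a macrophage model may optimise ATP production or maintenance instead of growth, which changes what an essential gene means.

The most useful habit to pass on is doing each knockout inside a "with model:" block, which undoes the change afterwards and stops knockouts from accumulating unnoticed. For a full screen, single_gene_deletion handles that automatically. Many knockouts will have no effect because of isoenzymes or alternative routes, so give them one gene that you know lowers the objective as a first exercise.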